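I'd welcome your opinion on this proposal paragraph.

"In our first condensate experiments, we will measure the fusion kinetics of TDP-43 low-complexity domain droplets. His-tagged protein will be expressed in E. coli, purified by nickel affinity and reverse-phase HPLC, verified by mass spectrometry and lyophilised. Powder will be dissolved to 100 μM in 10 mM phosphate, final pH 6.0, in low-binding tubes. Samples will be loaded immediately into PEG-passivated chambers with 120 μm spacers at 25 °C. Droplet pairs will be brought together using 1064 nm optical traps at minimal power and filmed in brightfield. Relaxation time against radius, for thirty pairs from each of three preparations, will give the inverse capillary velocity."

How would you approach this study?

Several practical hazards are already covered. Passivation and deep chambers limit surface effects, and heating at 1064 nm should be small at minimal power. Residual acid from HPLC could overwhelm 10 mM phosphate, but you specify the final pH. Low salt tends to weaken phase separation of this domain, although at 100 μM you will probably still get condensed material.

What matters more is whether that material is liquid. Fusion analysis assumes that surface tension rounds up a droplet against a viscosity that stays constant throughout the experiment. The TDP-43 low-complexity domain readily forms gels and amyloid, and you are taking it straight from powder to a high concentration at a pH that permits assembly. Immediate loading limits slow ageing, but would even fresh droplets fuse at this concentration? Phase equilibrium predicts only how much dense material forms, and would if anything encourage using plenty.

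What happens is suggested by limited experimental evidence rather than by theory. In this buffer, 100 μM tends to give droplets under a micrometre across that adhere without merging, well before amyloid appears. Less protein gives larger droplets, with fusion best around 40 μM. The mechanism is unproven, and the window may shift between constructs.

I would therefore keep your preparation but first compare 20, 40 and 80 μM at equal age and final pH. Run the trapping study at whichever gives the largest share of contacts that merge, probably 40 μM. Judge this under the microscope, because the cloudiest sample may not fuse.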